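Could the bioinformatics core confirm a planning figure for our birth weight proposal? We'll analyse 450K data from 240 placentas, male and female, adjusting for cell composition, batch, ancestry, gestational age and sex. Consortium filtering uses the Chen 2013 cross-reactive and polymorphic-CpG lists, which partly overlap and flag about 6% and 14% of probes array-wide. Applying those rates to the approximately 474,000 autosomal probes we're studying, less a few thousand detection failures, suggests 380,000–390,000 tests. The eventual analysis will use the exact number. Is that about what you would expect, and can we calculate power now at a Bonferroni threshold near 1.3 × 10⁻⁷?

The 6% and 14% rates describe the whole array, whereas the proposal applies them to autosomal probes only. Could leaving out X and Y shift the rates enough to matter?

The array has roughly 485,500 probes, so the autosomal set makes up nearly 98% of it. Take a combined flagged fraction of 20%, or about 97,000 probes. If none were on the sex chromosomes, the autosomal rate would be 20.5%. If every sex chromosome probe were flagged, it would be about 18%. Even those extremes leave the borrowed rate close enough for planning.

What about overlap between the lists? With none, removing 20% of 474,000 leaves about 379,000. Chance overlap leaves about 383,000, and an overlap of three percentage points leaves about 393,000. Subtracting a few thousand detection failures puts the answer in or just below the proposed range. Even complete overlap would leave only about 405,000.

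Would a power calculation notice that spread? Dividing 0.05 by 380,000 gives 1.32 × 10⁻⁷, and dividing by 390,000 gives 1.28 × 10⁻⁷. Widening the range to 375,000 through 405,000 moves the threshold only between about 1.33 and 1.23 × 10⁻⁷. The two-sided critical z value stays near 5.28, and the detectable effect changes by well under one percent. Assumptions about effect size and residual variance will matter far more.

Does using placenta, or including both sexes, undermine the transfer? The lists are fixed sets of probes defined by sequence matches and known variants, so tissue and sex do not change which ones are removed. Sample quality affects detection failures, for which an allowance is already made. The covariates affect residual variance and degrees of freedom among the 240 placentas, but do not add tests. Obtaining the exact count now would therefore change no design decision.

Yes, 380,000 to 390,000 is a reasonable planning figure, and you can calculate power now at 1.3 × 10⁻⁷.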